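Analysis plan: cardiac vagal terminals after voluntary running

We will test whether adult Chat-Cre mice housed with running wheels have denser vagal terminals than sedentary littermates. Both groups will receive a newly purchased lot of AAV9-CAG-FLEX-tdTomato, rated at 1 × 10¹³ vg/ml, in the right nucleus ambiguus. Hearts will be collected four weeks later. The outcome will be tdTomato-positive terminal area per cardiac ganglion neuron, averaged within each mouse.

Laboratory experience indicates that AAV at this site can cause sudden toxicity two to three weeks after surgery, so simply comparing survivors could mislead. We will record weight, breathing and activity daily until collection, applying humane endpoints. A few mice will first complete four weeks with tenfold-diluted virus (nominally 1 × 10¹² vg/ml), which labels immunostained cardiac axons but is not demonstrably safer. If they are healthy and labeled, both groups will receive that lot and dose. We will compare immunostained terminal area and report late illness, deaths and ambiguus neuron loss by group.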